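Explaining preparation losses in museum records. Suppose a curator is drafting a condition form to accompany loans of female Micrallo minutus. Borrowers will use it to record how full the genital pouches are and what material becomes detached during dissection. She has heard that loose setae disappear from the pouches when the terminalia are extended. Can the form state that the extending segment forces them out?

She can give this as the likely cause, but not as a certainty. The loss itself needs no qualification: a packed pouch loses most of its setae when the final segment is extended, so later photographs understate its contents. Suitable wording is, "The setae are most likely expelled by extension itself, though handling or moving fluid may dislodge them." The form should request matching photographs while retracted, after handling in fluid alone and after extension, with shed setae counted at each stage and returned in a labeled vial for each side.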